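A geneticist who deletes some noncoding DNA and sees the neighboring gene change will naturally assume that she has removed its regulator. But she may also have removed the signals that end transcription. New RNAs can then run into the neighbor, and possibly they account for the change.

A microbiologist faces a similar temptation. He deletes a gene for the iron scavenger pyoverdine, and his bacterium stops inhibiting a competitor. Yet purified pyoverdine may barely inhibit at all. A different antimicrobial can disappear along with it, possibly because they share production machinery.

Each has taken away more than intended, and explained everything by the intended part. Keep them in mind as we turn to physiology.

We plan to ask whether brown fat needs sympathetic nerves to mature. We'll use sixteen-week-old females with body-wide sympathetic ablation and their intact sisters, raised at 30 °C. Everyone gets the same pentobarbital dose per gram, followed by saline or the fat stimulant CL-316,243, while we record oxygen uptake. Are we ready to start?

Ask what else we've taken away, because its effects will land in the same number. Our lost stop signal, our second antimicrobial, is sympathetic support for the heart and lungs. Anesthesia depresses oxygen delivery, and the ablated mice probably can't fight back. Equal dosing and saline controls won't fix that, and we could declare perfectly good fat immature.

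In these mice, then, the anesthetized assay can show a large deficit that doesn't belong to the tissue. Keep them awake. Give them 90 minutes to adjust at 33 °C, inject saline to see what handling does, and let them settle. Then give 1 mg/kg CL-316,243 under the skin and record for three hours. And just as you'd test purified pyoverdine, check any deficit by measuring respiration in isolated brown fat.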